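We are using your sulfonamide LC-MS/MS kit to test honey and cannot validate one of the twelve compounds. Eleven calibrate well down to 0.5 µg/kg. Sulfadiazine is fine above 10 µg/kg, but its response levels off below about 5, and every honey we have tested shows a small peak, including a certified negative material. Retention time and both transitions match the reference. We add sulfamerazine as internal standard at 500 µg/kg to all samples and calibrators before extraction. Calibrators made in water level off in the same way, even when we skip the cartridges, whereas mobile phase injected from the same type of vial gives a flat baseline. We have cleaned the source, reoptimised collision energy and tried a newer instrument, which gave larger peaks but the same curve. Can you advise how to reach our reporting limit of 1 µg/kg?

The most likely cause is a trace of sulfadiazine in the sulfamerazine internal standard. The two are closely related, and at your 500 µg/kg addition, an impurity of only 0.5 to 1% would contribute 2.5 to 5 µg/kg to every sample and calibrator. That would explain the plateau, the peak in your certified negative and the clean mobile phase. A more sensitive instrument simply enlarges this background along with the analyte.

To confirm it, prepare water with no internal standard and with the equivalent of 50 and 500 µg/kg, and extract the negative honey without internal standard. Compare the raw sulfadiazine areas. If the peak is absent without sulfamerazine and rises about tenfold between the two additions, the internal standard is the source. Repeat with a fresh solution from unopened stock to distinguish an impure lot from a contaminated working solution.

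The quickest fix is to reduce the addition to about 10 µg/kg. The background should fall fiftyfold, to around 0.1 µg/kg or less, comfortably below your reporting limit. Check that the sulfamerazine peak remains precise in honey extracts, and recalibrate all twelve compounds. If that signal is too weak, use a cleaner lot at 20 to 50 µg/kg, or replace it with a labelled standard such as sulfadiazine-13C6 and check its suitability for the other eleven. Adding a labelled standard will not help while the impure sulfamerazine remains at 500 µg/kg.

If the peak appears even without internal standard, look for contamination in the water, reagents or pipettes used for the calibrators, and replace them one at a time.

Before validating, confirm that negative honey with internal standard gives less than about 20% of the response at 1 µg/kg, then check recovery and precision with six replicates spiked at that level. Avoid blank subtraction at the present background, and retest any earlier low positives. If the sulfamerazine came with the kit, please send us its lot number and your test chromatograms.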